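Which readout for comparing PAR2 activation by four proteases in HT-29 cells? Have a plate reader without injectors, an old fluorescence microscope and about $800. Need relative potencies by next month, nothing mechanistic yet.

I'd measure calcium with Fluo-4 on the microscope, provided it has FITC filters and a camera. You can pipette while recording, catching a transient that may peak before your reader's drawer closes. Dye, probenecid and a PAR2 agonist peptide should fit your budget.

- Load subconfluent cells in 96-well plates with 2 to 4 µM Fluo-4 AM, 0.02% Pluronic and 2.5 mM probenecid for 45 minutes. Wash and rest for 20 minutes in HEPES-buffered HBSS, avoiding serum because it inhibits proteases.
- Image every second or two at fixed exposure, collecting 20 seconds of baseline and two minutes of response.
- Test seven or eight half-log concentrations on three days, roughly 0.1 to 300 nM for trypsin. Use each well once because cleavage is irreversible.
- Normalise peak ΔF/F to separate wells given maximal agonist peptide, and include buffer additions. Report EC50 and maximum, ideally using active enzyme concentrations.
- Check PAR2 dependence by desensitising with the peptide first, confirming that ATP still responds.

If your reader measures fluorescence and starts within about five seconds of manual addition, try it with trypsin, since it would save image analysis. Otherwise, IL-8 ELISA is the fallback, although proteases can degrade the cytokine. Elastase and cathepsin S can activate PAR2 with little calcium signal, so a flat trace need not mean inactivity.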